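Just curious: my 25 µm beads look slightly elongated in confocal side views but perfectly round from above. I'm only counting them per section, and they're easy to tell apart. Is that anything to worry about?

No, that's normal, and it won't affect your counts. A confocal has poorer resolution along the optical axis than across it, and any refractive index mismatch between the immersion and mounting media distorts the depth scale. The bead also acts as a tiny lens, so spheres commonly look a little stretched from the side.

Carry on as you are. Just count beads cut at a section surface consistently, so the same one isn't scored in two adjacent sections. You'd only need a depth correction if you later measure volumes or distances in z, and for bead diameter you can simply use the top view.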